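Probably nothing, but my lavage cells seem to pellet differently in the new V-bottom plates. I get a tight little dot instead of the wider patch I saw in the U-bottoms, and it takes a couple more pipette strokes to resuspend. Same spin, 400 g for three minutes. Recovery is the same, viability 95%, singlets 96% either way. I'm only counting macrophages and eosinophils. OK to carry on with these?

Yes, carry on. A tight dot is just what a V-bottom should give you, because the cone funnels cells to one point while a U-bottom lets them spread. The couple of extra pipette strokes come from that same packing. With recovery unchanged, 95% viability and 96% singlets, there's no sign of damage or clumping, and nothing to suggest your macrophage and eosinophil counts will be affected.

Keep the spin at 400 g for three minutes. You may come to prefer these plates, since compact pellets are easier to see and tend to stay put when you flick off the supernatant, which helps with sparse lavage samples. If you aspirate instead, rest the tips against the side wall, clear of the point.

To make resuspension easier, tap the plate or vortex it briefly at low speed after removing the supernatant, so the pellets loosen in the residual liquid. Then add your buffer or antibody mix and pipette gently with a multichannel set a little below the well volume to avoid bubbles. A glance from underneath will tell you when the dots have gone.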